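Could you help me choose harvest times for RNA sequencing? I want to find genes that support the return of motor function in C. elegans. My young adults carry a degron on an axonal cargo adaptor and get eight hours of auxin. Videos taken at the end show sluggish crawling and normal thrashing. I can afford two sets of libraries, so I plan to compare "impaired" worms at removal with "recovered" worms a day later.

Establish those labels before paying for libraries. Behaviours can trail protein loss by different amounts, and the adaptor may stay scarce long after auxin is gone. Your "recovered" worms could be regaining crawling while losing thrashing, so apparent repair genes might reflect an emerging defect.

First, keep young adults on auxin and score both behaviours at intervals from 1 to 24 hours, staggering starts so that testing ages match. Note when each declines.

Next, run your eight-hour pulse. Measure adaptor abundance, crawling and thrashing at removal and 24 and 48 hours later, alongside untreated worms of the same age. Add the hours that protein stays low after removal to the hours it was low on auxin. If that total exceeds the delay before thrashing fails, anticipate a decline during washout.

Then choose the shortest pulse that slows crawling, repeat the washout measurements, and harvest when crawling is improving, with age-matched controls for both harvests. If thrashing is worsening then, describe the sample as mixed, because bulk expression alone cannot assign genes to either process.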